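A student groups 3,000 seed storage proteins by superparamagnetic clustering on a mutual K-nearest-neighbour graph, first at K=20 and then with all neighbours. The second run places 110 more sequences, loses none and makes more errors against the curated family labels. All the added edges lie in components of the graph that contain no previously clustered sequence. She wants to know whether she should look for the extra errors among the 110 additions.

Such results arise because raising K admits links that were previously excluded. When those links reach established clusters, they can spoil earlier assignments, which may then supply most of the added errors. That is the reason for raising K in stages and freezing earlier clusters.

Here, however, no new edge touches a component containing an established cluster. Those sequences have the same connections as before, so added links cannot have blurred their boundaries. The ordinary reading is right. The student should check the 110 additions against their labels and keep them if they are accurate enough for her purpose.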